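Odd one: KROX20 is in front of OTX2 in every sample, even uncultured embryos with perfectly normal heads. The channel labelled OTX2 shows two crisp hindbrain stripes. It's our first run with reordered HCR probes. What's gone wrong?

Your two channels are almost certainly swapped. Two crisp hindbrain stripes are the KROX20 pattern in rhombomeres 3 and 5, and the anterior signal will be OTX2. There are three likely places for the swap.

1. The reordered probes carry different initiators. This is my best bet, since they're what changed. Compare the amplifier designations (B1, B2 and so on) on the new tubes and order sheet with the old ones, then update your gene-to-dye key.

2. The hairpins carry different dyes than you assumed. Check the amplifier and fluorophore on each tube, tracing each gene through to its laser line.

3. The channel names or order are wrong in the imaging preset or export. Check the wavelengths in the raw metadata and correct the labels.

If all of that matches, the probe tubes or aliquots may be mislabelled. Stain one normal embryo with each probe set alone, adding both amplifiers. If the OTX2 tube gives stripes, it contains KROX20 probes, so retest from the original stock and contact the supplier if that does the same.

You shouldn't need to repeat the experiment. Once you've confirmed the swap, reassign the channels, record the correction and keep the raw files unchanged.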